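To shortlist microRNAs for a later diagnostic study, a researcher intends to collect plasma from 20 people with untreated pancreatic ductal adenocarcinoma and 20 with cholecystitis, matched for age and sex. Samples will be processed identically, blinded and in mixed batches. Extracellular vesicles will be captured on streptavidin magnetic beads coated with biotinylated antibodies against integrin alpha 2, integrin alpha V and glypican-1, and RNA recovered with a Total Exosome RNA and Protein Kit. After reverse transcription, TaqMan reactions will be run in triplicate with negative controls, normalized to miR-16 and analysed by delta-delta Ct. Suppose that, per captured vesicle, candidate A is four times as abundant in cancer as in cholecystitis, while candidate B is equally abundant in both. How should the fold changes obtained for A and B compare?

The fold change for A should be about four times the fold change for B. If miR-16 is equally abundant per vesicle in the two groups, A will come out near 4 and B near 1, corresponding to delta-delta Ct values of about −2 and 0.

Normalization removes differences in how many vesicles were captured and how much RNA was recovered, since these affect the candidates and miR-16 together. With efficient assays and signals comfortably above the detection limit, a fourfold difference then appears as a shift of two cycles.

One might worry that miR-16 is not a dependable reference. It is plentiful in red cells, so haemolysis can raise it, and its level in vesicles could differ between cancer and inflammation. To upset the comparison of A with B, however, it would have to affect the two candidates differently. Each sample's miR-16 Ct is subtracted from both, so it cancels when one fold change is divided by the other. For example, if miR-16 were twice as abundant per vesicle in cancer, A would read 2 and B would read 0.5. If it were half as abundant, they would read 8 and 2. The individual values depend on the reference, so B need not land exactly on 1, but A is four times B in every case.

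Variation in miR-16 from person to person cancels in the same way, provided both candidates are measured in the same samples. Identical, blinded processing in mixed batches also gives handling little opportunity to favour one candidate in one group.

With 20 people per group, biological variation and PCR noise will move the observed ratio somewhat, but A should rank above B for enrichment in cancer, by roughly fourfold.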